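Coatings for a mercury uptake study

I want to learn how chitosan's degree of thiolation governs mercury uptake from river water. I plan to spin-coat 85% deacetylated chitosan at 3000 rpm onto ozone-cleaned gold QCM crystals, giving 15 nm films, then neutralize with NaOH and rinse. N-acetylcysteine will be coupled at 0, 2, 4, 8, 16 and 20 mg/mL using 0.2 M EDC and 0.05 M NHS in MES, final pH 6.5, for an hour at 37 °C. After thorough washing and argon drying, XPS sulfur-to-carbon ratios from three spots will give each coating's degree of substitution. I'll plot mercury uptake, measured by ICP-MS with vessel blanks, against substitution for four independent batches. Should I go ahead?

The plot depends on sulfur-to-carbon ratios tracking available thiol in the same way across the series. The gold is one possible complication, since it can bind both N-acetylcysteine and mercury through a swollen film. A continuous coating would hide most interfacial sulfur from XPS, but would it stay continuous once thiol reached the metal? Spin-coated chitosan has no covalent anchor, and gold–sulfur bonds are much stronger than its individual contacts with the surface. An hour in concentrated N-acetylcysteine could replace those contacts, letting polymer leave during coupling or washing. With only 15 nm present, a small loss matters.

The damage would distort both axes. Sulfur-to-carbon could climb as thiol-coated gold came into view, while mercury would meet less chitosan and more metal. The zero-dose coating cannot control for a loss caused by thiol, and correcting the sulfur spectrum would not make damaged films comparable with whole ones.

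The concentration at which this might begin has to be measured, so the study should wait for a short pilot. Treat films across 0–20 mg/mL, include a buffer-only control, and measure dry thickness and Au 4f. Drop doses that thin the film below that control or expose gold, even without detectable thiolate, and calculate substitution only for the rest.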